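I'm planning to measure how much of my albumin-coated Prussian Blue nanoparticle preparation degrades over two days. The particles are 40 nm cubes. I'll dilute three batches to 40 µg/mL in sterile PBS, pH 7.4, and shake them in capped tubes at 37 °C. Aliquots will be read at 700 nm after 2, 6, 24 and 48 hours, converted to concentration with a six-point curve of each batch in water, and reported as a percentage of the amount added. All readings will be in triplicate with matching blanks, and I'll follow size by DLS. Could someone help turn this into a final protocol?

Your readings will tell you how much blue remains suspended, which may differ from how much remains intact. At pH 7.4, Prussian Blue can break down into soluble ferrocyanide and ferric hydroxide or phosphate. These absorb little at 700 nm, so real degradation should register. Before equating fading with breakdown, though, consider what your calculation would give for a sample mixed only seconds ago. It ought to give 100%, but that requires intact particles to absorb equally in water and PBS, which nothing in the plan tests. Only measurement can supply the answer, and the data so far are sparse: the move to pH 7.4 tends to lower absorbance by about a fifth almost at once, and restoring the original pH brings it back. An undamaged sample could thus appear only 80% intact.

I would therefore replace the water curve with a starting reading in the assay buffer. Warm the PBS to 37 °C, add particles to 40 µg/mL, mix and immediately read at 700 nm. Put one matching water dilution beside it to reveal how large your own step is. Then sample at 2, 6, 24 and 48 hours with the planned blanks, triplicates and DLS, resuspending each time. Report each tube's absorbance as a percentage of its own starting value in PBS.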